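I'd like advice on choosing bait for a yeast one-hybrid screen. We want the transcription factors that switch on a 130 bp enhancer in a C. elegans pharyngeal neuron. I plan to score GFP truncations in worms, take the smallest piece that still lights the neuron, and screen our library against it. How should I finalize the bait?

Test the flanks by replacement before leaving them out, or your bait could omit sequence the enhancer needs. In twk-16 reporters, the trimmed core gives weak, broad labeling that includes the target, yet equal-length flank replacement abolishes expression. Whether yours behaves similarly needs checking.

Compare the whole element, the core and a double flank substitution of matched length and composition in one vector. Score target and other cells separately in at least three lines each, selected by transformation marker alone. Unless all three constructs agree within line-to-line variation, screen with the whole element.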